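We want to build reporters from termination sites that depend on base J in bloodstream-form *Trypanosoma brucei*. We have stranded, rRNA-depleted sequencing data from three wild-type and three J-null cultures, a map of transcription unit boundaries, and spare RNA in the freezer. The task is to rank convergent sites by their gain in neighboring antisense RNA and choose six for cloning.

The ranking depends on what each window contains. Let its wild-type antisense be A, of which a fraction f rises k-fold in the mutant. Mutant antisense is then (1 − f)A + kfA, giving:

Observed ratio = 1 + f(k − 1).

Suppose k = 6. With f = 0.5, the ratio is 3.5. If unresponsive background makes A fifty times larger, f becomes 0.01 and the ratio becomes 1.05. Sequencing depth appears nowhere in this expression.

Depleted libraries carry about 10–100 times more baseline antisense than poly(A) libraries, which probably explains why they miss J-dependent peaks. Ranking the existing data could therefore mean cloning sites chosen by noise.

Make stranded oligo(dT)-selected libraries from the spare RNA. Count each strand in 5 kb windows at 1 kb steps, scale per million mapped reads, and divide mutant by wild type within each preparation. Choose the six strongest reproducible poly(A) peaks. Keep the depleted data for detecting unit-wide increases, like those following H4v loss, which poly(A) selection misses. Confirming readthrough at the chosen sites requires nascent RNA.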